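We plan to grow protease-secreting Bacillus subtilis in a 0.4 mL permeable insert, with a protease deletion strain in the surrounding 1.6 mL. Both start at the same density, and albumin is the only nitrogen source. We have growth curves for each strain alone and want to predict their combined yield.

Scaling down the producer's curve seems natural, but ignores nutrients lost to non-producers. Digestion products cross the membrane, while producers alone pay for protease. Cell number is density D times volume V, so the non-producer (n) share alongside producers (p) is f = DnVn/(DnVn + DpVp). Equal densities cancel, leaving 1.6/2.0 = 0.8, where neither strain may grow measurably. Swapping compartments gives 0.2, where both should grow.

Findings vary, and other organisms' mixtures can match or outyield pure producers. Check by varying ratio and albumin concentration within one layout, following every mixture to its plateau.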